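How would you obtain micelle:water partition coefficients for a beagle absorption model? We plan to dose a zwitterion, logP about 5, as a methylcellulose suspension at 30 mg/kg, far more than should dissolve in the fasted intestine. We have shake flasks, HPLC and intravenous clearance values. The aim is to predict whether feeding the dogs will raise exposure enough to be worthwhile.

Whatever you put in those flasks will be a substitute for a more complicated fluid. Partitioning reflects what the receiving phase is made of, so a value obtained with ingredients missing may not transfer, however well you match the pH and the main component.

A dog's intestinal micelles carry fatty acids, so check how your candidate recipes represent them. In human-type media, oleic acid can take away about half of a lipophilic zwitterion's fasted solubility. With cholesterol, it can also depress fed solubility near pH 5 and increase it at pH 6–7. A change in micelle charge is one unproven explanation. Coefficients from media lacking these lipids could make your fasted dogs look better absorbers than they are, and feeding look pointless. Since this comes from one compound in human media, it's only a suspicion for beagles.

To settle it, prepare fasted and fed media at canine bile salt levels, each with and without oleic acid and cholesterol. The human amounts, which you'll need to adapt, are 0.53 and 0.027 mg/mL fasted and 6.5 and 0.72 mg/mL fed. Compare them at matched pH across the canine intestinal range. Fit the lipid-supplemented pair apart from the other, simulate both feeding states with each, and see which better reproduces fasted dog exposure.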